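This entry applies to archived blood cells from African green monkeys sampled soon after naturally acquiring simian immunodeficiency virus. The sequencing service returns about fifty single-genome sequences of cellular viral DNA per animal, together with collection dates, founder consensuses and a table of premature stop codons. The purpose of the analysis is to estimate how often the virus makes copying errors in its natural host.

1. Look first for excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. In cellular DNA, host editing can supply most stops, so a raw total may say little about copying errors.

2. If editing is present, remove its target sites from both numerator and denominator and report their rate separately. Merge their repeats only with evidence of descent, such as shared linked mutations outside hotspots. Editing strikes the same sites independently, and automatic merging could discard half or more of the real events.

3. At other sites, combine all dates for each animal and count matching substitutions at one position once per founder lineage, giving N. Defective genomes can leave descendants, whereas coincidental matches are negligible at this depth.

4. Add up the possible stop-creating substitutions at those sites in every genome, giving T. Include identical genomes, because each could have revealed a new mutation.

5. Report 3N/T per nucleotide per cycle with an exact Poisson interval, because small counts are imprecise. List the repeats and the unmerged estimate so readers can see their influence.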